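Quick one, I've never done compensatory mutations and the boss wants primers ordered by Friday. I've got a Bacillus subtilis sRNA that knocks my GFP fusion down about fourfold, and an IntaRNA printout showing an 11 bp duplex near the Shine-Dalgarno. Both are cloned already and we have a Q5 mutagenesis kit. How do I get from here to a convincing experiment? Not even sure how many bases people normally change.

Change two or three adjacent bases in the middle of the sRNA's pairing region, then make the complementary changes in the reporter. Each mutant alone should weaken repression, and the two together should restore it. That takes just two primer pairs, but I'd order a second design at different positions too, since first attempts often fail.

For Friday:

- Pick G-C pairs and swap them between the strands, which preserves duplex strength. Check that the mismatched combinations can't form G-U pairs.
- Leave the Shine-Dalgarno, start codon and sRNA terminator alone. B. subtilis sRNAs often pair directly with the Shine-Dalgarno, so use the flanking part of the duplex if necessary.
- Mask the predicted site and rerun IntaRNA on the leader and early coding region. The same sRNA bases sometimes pair at a second site, and repairing only one may then give no rescue. If there's a plausible match, even a weaker one, order primers to compensate each site singly and both together.
- Run all four combinations through IntaRNA. You want both mismatches much weaker, no shifted alternative duplex, and the double mutant close to wild type. Check in RNAfold that neither RNA refolds.
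- Design back-to-back primers in NEBaseChanger and use its annealing temperature. Standard desalted oligos are fine.

Use 1 to 10 ng of template, 25 cycles and 30 seconds per kb, then do the kit's KLD step and transform E. coli. Get whole-plasmid sequences for two or three clones each, because junction deletions and stray mutations happen.

In the host where you saw the knockdown, test each reporter with empty vector, wild-type sRNA and mutant sRNA. Grow these strains (six for a single site) from three or four independent colonies each, under your existing conditions, and repeat on another day. Subtract the fluorescence per OD of a GFP-free strain, then calculate repression against each reporter's own empty-vector control, since mutations often shift basal expression.

A convincing result would be about fourfold for the original pair, little repression for either mismatch, and a clear recovery for the double mutant, even if partial. If both mismatches still repress, go to four or five changes. If only the wild-type sRNA represses the mutant reporter, look again for a second site first. If the mutant sRNA represses neither reporter, check its level by northern and try your second design.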